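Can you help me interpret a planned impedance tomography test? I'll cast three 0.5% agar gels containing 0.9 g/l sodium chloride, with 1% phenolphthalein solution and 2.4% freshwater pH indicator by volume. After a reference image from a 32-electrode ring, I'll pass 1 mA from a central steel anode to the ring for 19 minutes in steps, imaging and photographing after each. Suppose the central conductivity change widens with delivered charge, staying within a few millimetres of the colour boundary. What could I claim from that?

The first question is whether the dyes could generate the electrical signal. The gel contains about 15 mM salt, whereas typical indicator stocks at these dilutions contribute a few tenths of a millimolar or less. Their initial contribution is already in the reference image, and phenolphthalein stays uncharged in the anodic acid. By comparison, 1.14 coulombs produces about 12 microequivalents of electrode products, or roughly several millimolar across a few millilitres of gel. The dyes would need to be at least ten times more concentrated to compete.

The steel anode matters more to the wording of the claim. In chloride it can dissolve, so some current may produce metal ions instead of protons, with hydrolysis supplying some acidity. That share could be substantial, but these ions and the chloride drawn in with them are still electrolysis products. They prevent a direct conversion of conductivity to pH without undermining detection of the affected zone. Heating is negligible, since roughly a milliwatt cannot supply the several degrees needed.

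The supported claim is that impedance tomography follows the growth of the anodic electrolysis zone with delivered charge in this gel, agreeing with the visible boundary to within a few millimetres. That boundary will come from the freshwater indicator, since phenolphthalein colours only the alkaline regions near the ring. The agreement should be quoted for a fixed image threshold, and it does not establish quantitative pH mapping or equivalent performance in tissue.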